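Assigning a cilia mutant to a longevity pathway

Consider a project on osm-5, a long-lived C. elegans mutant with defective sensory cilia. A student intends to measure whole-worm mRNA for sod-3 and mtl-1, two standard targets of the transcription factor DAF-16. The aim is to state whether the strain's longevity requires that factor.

Unchanged targets cannot exclude a requirement. In another sensory mutant, daf-10(m79), whole young adults at 20°C show no induction of either gene, yet most of the lifespan extension needs DAF-16. Whether osm-5 also leaves them flat is not established, but if so, expression alone could misassign it.

The student should therefore introduce a daf-16 null allele, such as mu86, and compare two lifespan ratios: osm-5 to wild type, and double mutant to null. Assign partial or complete dependence if the extension diminishes or disappears, and pursue other pathways if it is unchanged.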